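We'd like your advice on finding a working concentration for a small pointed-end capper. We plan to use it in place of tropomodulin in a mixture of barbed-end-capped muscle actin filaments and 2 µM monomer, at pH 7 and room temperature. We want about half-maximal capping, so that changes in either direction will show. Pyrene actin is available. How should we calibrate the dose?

You will be carrying a dose from a calibration into an experiment, so ask whether the reaction runs the same way in both. Resisting the removal of material is a different activity from obstructing its addition, and a dose tuned for one can be far off for the other.

Your monomer is above the pointed-end critical concentration of about 0.6 µM, so those ends will grow. Calibrate on shrinking filaments and you might saturate them, hiding the changes you hope to see. Tropomodulin would forgive that choice, but some small cappers inhibit elongation at roughly 100 to 250 times lower concentrations than depolymerization. This is known for only one family, without an explanation, so yours must be measured.

Calibrate by elongation. Mix the capper with seeds containing 0.8 µM F-actin and 8 nM capping protein, then start growth with 2 µM monomer, 8% pyrene-labeled, in your own buffer. Cover low nanomolar to micromolar doses, normalize the initial slopes to a sample without the candidate, and fit a saturation curve with its plateau free. Use that midpoint as your working concentration.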